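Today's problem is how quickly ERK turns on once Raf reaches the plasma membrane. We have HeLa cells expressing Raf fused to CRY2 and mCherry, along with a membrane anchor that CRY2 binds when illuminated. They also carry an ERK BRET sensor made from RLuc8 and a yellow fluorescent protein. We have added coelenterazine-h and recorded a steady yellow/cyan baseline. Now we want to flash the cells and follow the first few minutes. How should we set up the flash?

Most of you would look up CRY2's absorption peak and choose about 450 nm. But the reporter receives that light too. A few seconds near 440 nm can dim RLuc8 emission for up to about two minutes. Coelenterazine-h absorbs maximally near 435 nm, so excited substrate may be responsible, though that is unproven.

Won't the ratio cancel the dimming? Only if both channels fall equally. If cyan loses a fraction c and yellow a fraction y, the ratio is multiplied by (1 − y)/(1 − c). Imagine losing a tenth of the cyan alone. You would report an 11% ERK response, exactly when you expected one.

So here is the step to remember: stimulate off the peak, with one 100 ms pulse at 490 nm. Use a band narrow enough to exclude 440 nm, and start near 55 µW/cm². CRY2 still responds, and the reporter is spared.

Next, find and focus your cells using mCherry, so that you don't activate them early. Then calibrate the dose, meaning irradiance times duration. You want the lowest dose that reliably sends mCherry to the membrane, which shows activation without relying on BRET.

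Now give that pulse to cells containing sensor and substrate but no CRY2. Their ratio should stay flat. A dish left in the dark cannot test this. Finally, plot each channel separately. Be suspicious of a sudden cyan dip that recovers within two minutes, but let the control decide, because real energy transfer lowers cyan too.

If you ever have an actuator that needs 440 nm, minimize the dose, time the control's recovery, and discard those frames. Brief, weak pulses there may be harmless, so measure the effect. The evidence is limited to HeLa cells, and 490 nm is not a proven optimum. Check again whenever you change luciferase, substrate, or photoreceptor.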